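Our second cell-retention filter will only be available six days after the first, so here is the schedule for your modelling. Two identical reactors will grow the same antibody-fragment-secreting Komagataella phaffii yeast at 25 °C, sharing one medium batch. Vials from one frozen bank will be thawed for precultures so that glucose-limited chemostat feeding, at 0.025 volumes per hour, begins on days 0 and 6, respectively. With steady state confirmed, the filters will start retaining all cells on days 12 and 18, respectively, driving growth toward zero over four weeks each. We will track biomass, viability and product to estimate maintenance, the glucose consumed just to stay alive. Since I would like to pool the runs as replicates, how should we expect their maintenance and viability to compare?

The six-day offset would matter if it gave one culture a longer history before retention, since prolonged glucose limitation selects for adapted cells and can favor poor producers. But the first reactor runs as a chemostat from day 0 to day 12, and the second from day 6 to day 18, so each gets twelve days. At 0.025 per hour, that is 7.2 volume changes, or about ten generations, in both. Each starts from the same frozen bank, where six more days of storage are negligible, so the opportunity for adaptation is matched.

Could either still be settling when its filter starts? After 7.2 volume changes, less than a thousandth of the original liquid remains, and we will have confirmed steady state anyway. The shared medium will be six days older at each stage of the second run, but glucose and mineral salts are stable when kept sterile, and that gap is small beside the forty days for which each run already draws on it.

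We should also consider that maintenance need not stay constant as growth slows. This yeast can lower its energy demand near zero growth, and retained dead cells can make glucose use per unit of total biomass look smaller. However, both reactors receive the same feed and spend four weeks under retention, so biomass should build and growth should decline along the same curve. We are tracking viability and product in both, and these effects give us no reason to expect one run to differ from the other at the same time since its filter started.

We should expect the two runs to show the same maintenance and viability trajectories within ordinary reactor and measurement variation, with the second simply six calendar days behind. I am fairly confident of that, since the schedule creates no meaningful difference in what the cells experience. We can go ahead as planned and pool them as two biological replicates, counting time from the start of retention.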